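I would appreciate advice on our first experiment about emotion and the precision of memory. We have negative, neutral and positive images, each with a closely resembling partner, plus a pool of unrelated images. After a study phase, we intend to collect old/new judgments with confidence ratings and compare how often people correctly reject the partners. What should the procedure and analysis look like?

The most valuable change is to your response options. A participant can reject a partner image, or lure, by remembering the original and seeing what differs, or by failing to recall the original at all. Either can feel certain, so confidence ratings will not untangle them. Crediting both can put neutral images ahead even when people notice more changes in emotional ones.

1. Give everyone the same three definitions: "old" is identical, "similar" resembles something studied, and "new" is completely new.
2. Test repeats, lures and unrelated foils at every valence, so that each has its own baseline.
3. Make P(similar | lure) − P(similar | foil) your primary outcome. Compute it per person and valence, then run a repeated-measures ANOVA.
4. Assess ordinary recognition with P(old | repeat) − P(old | foil).
5. List P(new | lure) − P(new | repeat) to connect with the literature, without interpreting it as success. Expect roughly a tenth to a fifth with three choices, against around half with two.
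6. Tabulate every response by image type. When lures lose "similar" answers to "old," suspect confusion with the original. When they lose them to "new," suspect retrieval failure. If repeats often draw "similar," people may be using it to mean "unsure."
7. Have independent raters judge valence and arousal for everything, foils included. Negative images are often more arousing, and arousal may raise "similar" responding. Split each valence into high- and low-arousal halves with matched valence ratings, and compare their corrected scores.

The evidence is largely limited to young adults tested immediately, and an emotional advantage may vanish at exposures of a second or less. The effect of response format itself is uncertain, though you could check it by randomly assigning formats. Neither index directly measures neural pattern separation. Two choices remain sensible if you need standard signal detection measures or an easier task for older participants.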